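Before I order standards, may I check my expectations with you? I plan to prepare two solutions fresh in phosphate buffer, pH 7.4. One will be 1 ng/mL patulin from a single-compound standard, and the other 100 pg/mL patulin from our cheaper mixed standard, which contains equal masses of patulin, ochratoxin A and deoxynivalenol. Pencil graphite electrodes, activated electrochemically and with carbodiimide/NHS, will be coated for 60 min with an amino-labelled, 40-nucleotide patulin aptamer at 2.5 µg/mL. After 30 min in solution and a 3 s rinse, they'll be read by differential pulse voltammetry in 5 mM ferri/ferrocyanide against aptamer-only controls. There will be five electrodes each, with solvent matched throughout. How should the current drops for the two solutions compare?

I'll follow the patulin from the vial, starting at about 6.5 nM in one solution and 0.65 nM in the other. Its lactone can open at pH 7.4, but that takes many hours to days, and phosphate offers no thiols or amines to trap it. Fresh solutions should lose little in 30 minutes, and this small, polar molecule should mostly stay off the tube walls.

At the electrode, I wonder whether the other toxins could add signal. Each is present at only about 0.3 nM, and neither resembles patulin closely. Ochratoxin A could adsorb to graphite, but I estimate roughly that diffusion would deliver less than a thousandth of a monolayer. To erase the difference, these toxins would have to mimic about ten times their concentration of patulin, which is unlikely.

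Some bound patulin could leave during rinsing and measurement, but the rinse is brief, and identical handling should remove a similar fraction from both sets.

I therefore expect the 1 ng/mL solution to give the larger current drop relative to the aptamer-only controls. The mixture should give a smaller drop, close to that of 100 pg/mL patulin alone. Because these sensors usually respond roughly logarithmically, the drops should differ by considerably less than tenfold.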